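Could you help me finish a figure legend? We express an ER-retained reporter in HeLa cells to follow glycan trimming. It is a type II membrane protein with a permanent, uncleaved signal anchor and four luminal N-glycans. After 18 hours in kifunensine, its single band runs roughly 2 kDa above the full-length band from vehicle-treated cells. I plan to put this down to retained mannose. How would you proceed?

A quick assignment to mannose could miss a polypeptide change if your protein shed its signal sequence slowly. Overexpressed EDEM1, for instance, can stay shifted after prolonged kifunensine even when deglycosylated, possibly because delayed cleavage adds a similar mass.

Your reporter keeps its anchor in both conditions, so there is no cleavage to delay. Go ahead as planned. Four glycans retaining one to four mannoses each, at 162 Da apiece, add about 0.6–2.6 kDa. Write that the slower migration is consistent with retained mannose, and give the dose and duration.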